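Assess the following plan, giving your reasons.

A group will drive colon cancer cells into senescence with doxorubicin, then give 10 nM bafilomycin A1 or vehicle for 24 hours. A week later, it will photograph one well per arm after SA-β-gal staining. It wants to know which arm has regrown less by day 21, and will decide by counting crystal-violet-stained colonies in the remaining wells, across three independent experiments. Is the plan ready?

Model answer. The plan pairs an inhibitor with a stain made in the compartment that it inhibits. Such a pairing misleads when a conclusion rests on the stain, because a failure to generate colour passes for a biological change. Here the bafilomycin well will probably be nearly colourless, since the pulse suppresses SA-β-gal for at least a week, most likely through lysosomal disruption, in cells that otherwise look senescent.

However, the question concerns regrowth, and no photograph enters that decision. Crystal violet binds fixed cells without help from any enzyme, so a colony is counted whatever its lysosomes are doing. The plan is ready. The group should seed equally, apply one colony-size threshold to both arms, and compare the day-21 counts.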